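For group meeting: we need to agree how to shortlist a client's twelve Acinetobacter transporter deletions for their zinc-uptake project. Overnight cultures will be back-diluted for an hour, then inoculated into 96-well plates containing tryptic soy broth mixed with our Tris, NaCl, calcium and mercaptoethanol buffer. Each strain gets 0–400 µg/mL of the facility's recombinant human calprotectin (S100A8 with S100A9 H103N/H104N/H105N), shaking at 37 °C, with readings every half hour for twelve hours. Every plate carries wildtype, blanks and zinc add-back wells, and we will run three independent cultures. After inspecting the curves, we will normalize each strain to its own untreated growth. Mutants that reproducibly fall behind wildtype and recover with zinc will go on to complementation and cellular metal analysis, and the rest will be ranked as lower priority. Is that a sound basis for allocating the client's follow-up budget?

Our first question is whether this calprotectin variant can withhold enough zinc. Replacing those S100A9 tail histidines disables the six-histidine arrangement needed for tight manganese and iron binding. Zinc needs fewer ligands, so the remaining four histidines should still bind it, and the separate His3Asp site is untouched. We may see weaker inhibition than native protein would give, but it should be more specific to zinc, which suits this client.

At about 24 kDa per heterodimer, 400 µg/mL is 17 µM protein, or up to 33 µM zinc capacity. Diluted tryptic soy broth probably holds 4–10 µM zinc, although we are guessing at our lot. Binding capacity would then overtake supply around 50–120 µg/mL, or twice that if only one site were effective. Either way, our series should cross from sufficiency into starvation, with calcium supporting tight binding.

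Could stored zinc hide a defect? An inoculum of ten million cells per milliliter brings only nanomolar amounts, and internal reserves should be diluted within a few doublings, well inside twelve hours. Mercaptoethanol is far more abundant than the protein, but is unlikely to compete well with sites of picomolar affinity. We might also mistake a generally sick mutant for an uptake mutant, except that normalization to untreated growth and the requirement for zinc rescue both guard against that. Rescue is also easier to interpret here, since this variant holds little manganese or iron for added zinc to release. Redundant transporters could still escape notice, so we are right to call negatives lower priority without declaring them uninvolved.

We can tell the group that this is a sound basis for spending the budget. We should run it as written and send the reproducible, zinc-rescued mutants on to complementation and metal analysis.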